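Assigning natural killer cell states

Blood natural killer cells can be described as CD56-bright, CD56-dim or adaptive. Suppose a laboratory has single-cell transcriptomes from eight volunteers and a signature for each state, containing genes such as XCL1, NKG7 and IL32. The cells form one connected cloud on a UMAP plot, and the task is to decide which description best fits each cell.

Signatures can compete fairly only if they share a baseline. Default SCANPY and Seurat scores may not, because their highest expression bin lumps together genes of very different abundance. Markers there are measured against controls that are too strong or too weak. The resulting bias differs by signature and can hand most cells to one state. Separate lineages usually withstand this, but close relatives may not.

Adjusted Neighborhood Scoring is therefore the appropriate starting point:

1. Arrange genes by mean log-normalized expression over all the volunteers' natural killer cells.
2. Exclude markers ranked in the top 50, as they cannot be matched.
3. For each signature, slide a 100-gene window along the ranking with that signature's genes left out. Select for each marker the window nearest its mean.
4. Compute each cell's score as the average of (marker expression − mean window expression), and choose the highest-scoring state.

Expect every signature's overall mean to be close to zero. Borrowed signatures may still classify poorly, so check against protein measurements where available, and retain continuous scores for transitional cells.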